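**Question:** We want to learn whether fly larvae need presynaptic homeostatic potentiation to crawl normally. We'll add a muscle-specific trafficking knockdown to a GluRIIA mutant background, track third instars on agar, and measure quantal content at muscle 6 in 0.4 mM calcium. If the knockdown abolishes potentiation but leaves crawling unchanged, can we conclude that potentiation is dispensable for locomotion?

**Best answer:** You would establish the defect in one environment and assess its consequences in another. Things that differ in their sensitivity to conditions needn't keep their standing across such a move. Some drug dispersions release well in standard simulated intestinal fluid but disappoint in fed monkeys, probably because the gut is more acidic.

Your bath holds 0.4 mM calcium, whereas a crawling larva is assumed to have about 1.5 mM. Those animals might be using the very potentiation you think you removed.

Total loss in low calcium can give way to compensation at physiological calcium, even after muscle-only knockdown with normal baseline transmission. Why is unknown, and it doesn't hold for every gene.

Record at 1.5 mM with two-electrode voltage clamp and the same magnesium, comparing knockdowns and controls with and without the GluRIIA mutation. Cross-check in larvae with normal receptors by applying philanthotoxin at 0.3 mM and recording immediately at 1.5 mM. If compensation returns, its expression is calcium-sensitive, and this line can't show that crawling does without it.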